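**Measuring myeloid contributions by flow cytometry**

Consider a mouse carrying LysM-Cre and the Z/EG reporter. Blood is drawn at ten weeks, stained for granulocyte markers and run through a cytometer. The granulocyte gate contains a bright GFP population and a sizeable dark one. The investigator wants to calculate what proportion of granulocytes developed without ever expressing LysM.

The dark fraction cannot supply that number. Fluorescence requires both recombination and continued expression, and Z/EG can remain unrecombined in blood cells exposed to a late-acting Cre.

First, cross LysM-Cre to a reporter with another locus and promoter, such as ROSA26-YFP. Next, cross each reporter to a germline Cre and calculate labelled granulocytes divided by all granulocytes at ten weeks. A value near 100% establishes expression only, so also test recombination with a Cre known to act during myeloid differentiation. Interpret dark cells only for a reporter that passes both tests.

If the reporters disagree, sort dark cells for genomic PCR. A recombined allele indicates failed expression or detection, while an intact allele leaves Cre exposure unresolved.

Changing only the driver preserves a reporter's blind spots. In postnatal olfactory epithelium, CAG-CAT-EGFP can miss receptor neurons while marking their neighbours with either P0-Cre or Wnt1-Cre, although P0-Cre with ROSA26-lacZ marks some of those neurons. Findings differ among laboratories, so make the comparison in your own colony.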